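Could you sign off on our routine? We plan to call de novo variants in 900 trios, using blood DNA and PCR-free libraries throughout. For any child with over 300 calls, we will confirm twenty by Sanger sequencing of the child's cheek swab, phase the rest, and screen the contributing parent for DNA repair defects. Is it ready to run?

Your claim has two halves, presence in the descendant and absence in the ancestor, and your validation revisits only the first. When an ancestor's sample has shed part of what was handed down, inherited material passes every such test of novelty.

In a trio, this happens when a parent's blood is dominated by a clone that has deleted a stretch of the transmitted haplotype. The child's variants there are real, so they will turn up in the swab and phase to one parent. You would take that as confirmation and hunt for a repair defect that need not exist.

So add a step before the screening, because an extreme count often comes from just such a deletion. Plot the calls along the chromosomes. If they pile up in one region, check whether either parent has lost heterozygosity there relative to other samples and retains occasional alternate reads. Where doubt remains, test another tissue from that parent, which should be heterozygous. Mask the affected region, and pursue repair genes only if a dispersed excess remains after allowing for parental ages.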